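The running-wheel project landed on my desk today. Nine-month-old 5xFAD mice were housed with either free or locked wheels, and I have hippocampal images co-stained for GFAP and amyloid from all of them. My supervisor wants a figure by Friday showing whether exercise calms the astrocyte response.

The obvious move is to plot overall GFAP coverage and call a decrease an improvement. But that could reflect fading between plaques while the clusters around them persist.

So I will also size-filter each thresholded mask, piloting a 1400 µm² minimum and settling it before comparing groups. Each subregion gets two values per mouse: all positive area and large-object area, each as a percentage of region area. They may head in opposite directions. Published findings vary on this, so I will look over the overlays and rerun nearby cutoffs before believing either.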